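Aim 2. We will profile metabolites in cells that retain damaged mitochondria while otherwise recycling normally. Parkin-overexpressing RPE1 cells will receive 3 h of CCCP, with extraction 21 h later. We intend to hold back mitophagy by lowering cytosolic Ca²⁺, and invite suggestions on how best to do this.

Review: This aim needs an intervention that stops one process and spares its relatives. Inhibitors often reach connected machinery, and the combined effect gets a single label. Prolonged bafilomycin, intended to stop lysosomal digestion, can strand a protein in the Golgi, probably because the same pump acidifies both compartments.

Here mitophagy shares its disposal route with general autophagy. Stall that route, and metabolic changes from lost recycling would be blamed on retained mitochondria.

The obvious chelator, BAPTA-AM, does suppress general flux in these cells at the routine 10 µM. I suggest 5 µM during the pulse, which partly inhibits clearance without detectable flux loss. Verify this first: compare vehicle, 2.5, 5 and 10 µM, with and without CCCP, measuring how much LC3-II rises after 2 h of 200 nM bafilomycin. Profile only a dose that preserves that rise.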